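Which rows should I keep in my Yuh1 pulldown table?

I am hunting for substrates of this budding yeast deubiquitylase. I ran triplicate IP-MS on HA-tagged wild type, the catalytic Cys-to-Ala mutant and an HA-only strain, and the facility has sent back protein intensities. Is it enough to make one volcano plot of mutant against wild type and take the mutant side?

No, that can throw away substrates. The mutant may lose partners that wild type binds, probably because free ubiquitin plugs it. Make two plots, each bait against HA alone, and keep hits from either (start at twofold, 5% false discovery rate). Use bait-normalised log2(mutant/wild type) only to classify them. Keep consistent wild-type-only binders, and prioritise them if a ubiquitin blot shows strong mutant-specific bands at 8–17 kDa. Evidence for this effect is narrow, so do check your own eluates, and test candidates for deubiquitylation directly.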